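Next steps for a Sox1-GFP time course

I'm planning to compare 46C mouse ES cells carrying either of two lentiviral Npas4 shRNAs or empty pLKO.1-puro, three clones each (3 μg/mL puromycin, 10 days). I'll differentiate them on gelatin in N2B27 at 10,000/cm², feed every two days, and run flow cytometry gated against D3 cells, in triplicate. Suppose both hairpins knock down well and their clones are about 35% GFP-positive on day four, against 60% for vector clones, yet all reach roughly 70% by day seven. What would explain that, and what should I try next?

Let's follow one cell. It survives selection, grows into a clone, and then lands in N2B27 without LIF. Over the next two days or so it dismantles naive pluripotency, responds to its own FGF, and then switches on Sox1. If Npas4 helps that transition, a depleted cell turns green later. Meanwhile, control cells reach a plateau and some move beyond Sox1 expression, allowing the slower cultures to catch up.

We should consider the selection, because 46C cells carry puromycin resistance linked to GFP at the Sox1 locus. Could we have selected cells that were already neural? Undifferentiated cells have that locus essentially off, so clones that keep self-renewing through ten days of drug should owe their resistance to the vector. The controls had the same treatment, too. This is unlikely to produce the gap, and we can leave puromycin out during differentiation.

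Could our cell just be responding to a hairpin or a clonal quirk? Empty vector doesn't control for hairpin processing, but a 25-point deficit shared by two sequences and six clones makes clonal accidents and sequence-specific off-targets unlikely. A general hairpin burden remains a smaller possibility that a nontargeting hairpin would cover.

Finally, is the cell still depleted on day seven? Lentiviral expression can fade during differentiation, and stable GFP can linger after Sox1 turns off. Either could contribute to convergence, but neither explains away the day-four deficit.

Our best reading is that Npas4 knockdown delays entry into the Sox1-positive neural progenitor state without preventing it. Next we should sample daily from day two to day eight, measuring cell numbers, Npas4, and Oct4, Nanog, Fgf5 and Sox1 transcripts, to distinguish slow pluripotency exit from slow neural commitment or altered survival. Rescue with hairpin-resistant Npas4 would confirm specificity, and later βIII-tubulin staining would show whether neuron production also catches up.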